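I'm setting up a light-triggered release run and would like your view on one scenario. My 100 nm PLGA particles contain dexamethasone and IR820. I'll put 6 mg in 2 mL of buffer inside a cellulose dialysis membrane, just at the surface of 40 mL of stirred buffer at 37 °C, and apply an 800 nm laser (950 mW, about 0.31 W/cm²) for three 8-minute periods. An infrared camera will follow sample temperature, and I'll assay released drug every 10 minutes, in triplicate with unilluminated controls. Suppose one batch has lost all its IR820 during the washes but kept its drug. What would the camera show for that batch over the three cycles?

Let's ask what is left to absorb the light once the IR820 has gone. PLGA, dexamethasone and cellulose have essentially no absorption at 800 nm. The particles and membrane scatter light, but that redirects energy without turning it into heat.

Water does absorb weakly, so could the laser warm the sample directly? At roughly 2% per centimetre, a 1 cm path takes about 20 mW from our 950 mW. Over 480 seconds, that is about 10 J going into 2 mL with a heat capacity of about 8 J/K. We would get roughly 1 °C even with perfect insulation. Our bag also touches stirred buffer and should shed heat within a few minutes, leaving a few tenths of a degree. The bath intercepts more of the beam, but has twenty times the heat capacity, so it gains only about 0.2 °C per cycle before losses. To mimic a dye response of several degrees, we would need roughly ten times more absorption.

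We should therefore see an essentially flat trace near 37 °C through all three cycles, much like the unilluminated controls. There may be ripples of a few tenths of a degree, but no pronounced heating peaks or appreciable build-up.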